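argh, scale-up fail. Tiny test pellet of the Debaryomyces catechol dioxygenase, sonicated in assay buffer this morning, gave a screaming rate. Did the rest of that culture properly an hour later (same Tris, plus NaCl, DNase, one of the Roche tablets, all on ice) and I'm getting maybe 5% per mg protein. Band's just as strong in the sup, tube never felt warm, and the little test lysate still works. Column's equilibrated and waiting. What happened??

My bet is the Roche tablet, whichever kind it was. Even EDTA-free cOmplete can almost abolish a yeast catechol dioxygenase's activity, though you'll need to confirm that for yours. Standard cOmplete also contains EDTA, which may have taken the iron your enzyme needs. Check the packet and hold off loading, because EDTA also strips ordinary nickel resin.

Split some working test lysate four ways, adding tablet, NaCl, DNase or just buffer at the prep's concentrations. Assay now and after 30 to 60 minutes, since inactivation can be slow.

Meanwhile, desalt a little of the bad lysate into assay buffer and assay it. If the tablet contained EDTA, also give a desalted portion about 100 µM fresh ferrous ammonium sulfate for 30 minutes on ice, open to air. Include a blank with iron but no enzyme, as iron and catechol form a coloured complex.

If iron restores activity, treat the whole batch that way, remove the excess iron and load. If desalting alone works, you had reversible inhibition by salt or a tablet component, so exchange the buffer and check the salt in your column buffers too. Load today, as crude lysate can lose much of its activity overnight.

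The tablet's effect may not reverse, so start another culture now as insurance. Lyse that one cold in the assay buffer that worked, with no tablet and only additives that passed your test. Purify promptly, desalt and store at 4 °C, and test a small aliquot before freezing any more, since that can also kill activity.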